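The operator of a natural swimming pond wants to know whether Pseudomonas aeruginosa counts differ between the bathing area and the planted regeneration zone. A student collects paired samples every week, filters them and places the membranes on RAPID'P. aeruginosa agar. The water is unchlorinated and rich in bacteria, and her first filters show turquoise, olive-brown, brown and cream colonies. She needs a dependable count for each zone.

Such counts arise when a filter traps a mixed community and some of its members form colonies above a selective medium. They grow without touching the agar, so some may be organisms that could not grow on it directly.

**Question 1. Which colonies should she regard as presumptive?**

She should incubate at 41.5 °C for 21 ± 3 hours, select filters with 10–80 colonies, and accept everything blue, green or brown, including intermediate shades. Most true colonies carry some brown, so following the manufacturer's blue to blue-green description could miss over half of them in a pond. In treated effluent the problem is worse, and colonies that are only blue or green are mostly other bacteria.

**Question 2. How can she cheaply confirm them?**

She should streak each one straight onto the same agar, at most eight to a plate, incubate as before and retain those that come back in a presumptive colour. She can expect to lose around one in seven from pond water, compared with about a quarter from effluent. Nearly all true P. aeruginosa regrow, so the losses are overwhelmingly false positives. Her count per 100 mL is the number retained, multiplied by 100 and divided by the millilitres filtered. Without this step, different background flora could pass for a difference between zones. Any isolates she archives still need MALDI-TOF identification.

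**Question 3. How can she tell that this works in her pond?**

Evidence for naturally contaminated ponds is thin. She should identify all colonies from several filters, cream ones included, keeping parallel streaks on non-selective agar to recover those that fail. From true and false positives (TP, FP) and negatives (TN, FN), she calculates sensitivity, TP/(TP+FN), specificity, TN/(TN+FP), and the false share, FP/(TP+FP), before and after restreaking. Success means a much smaller false share at nearly the same sensitivity.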